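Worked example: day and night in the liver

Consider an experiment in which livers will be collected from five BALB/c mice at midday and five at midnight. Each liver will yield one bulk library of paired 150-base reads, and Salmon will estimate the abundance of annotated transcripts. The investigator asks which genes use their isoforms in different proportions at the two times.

A read fitting several isoforms cannot be assigned with certainty, and this inflates the variance of transcript counts. To remove the inflation, import 100 Gibbs resamples per liver with catchSalmon and form `catch$counts / catch$annotation$Overdispersion`. After filtering and normalizing, use edgeR's glmQLFit and diffSplice. In low-variability mouse simulations, this procedure leads in ranking and controls the false discovery rate (FDR), though the portion due to division is not established.

Other tests respond unevenly. Division secures gene-level FDR control for DEXSeq, makes little difference to DRIMSeq's excess, and impairs ranking by satuRn, which should keep raw counts.

Why should they differ? Probably division suits negative binomial models, such as DEXSeq's, and not binomial or multinomial ones, but that link is unproven. Altered gene totals and filtering could also play a part. The recommendation rests on observed performance, so it stands whichever explanation is right.

Performance does differ between laboratories, however. Compare tools and inputs on repeated read simulations with known switches, modeled on these livers. Use edgeR on divided counts unless another choice clearly does better with acceptable FDR.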